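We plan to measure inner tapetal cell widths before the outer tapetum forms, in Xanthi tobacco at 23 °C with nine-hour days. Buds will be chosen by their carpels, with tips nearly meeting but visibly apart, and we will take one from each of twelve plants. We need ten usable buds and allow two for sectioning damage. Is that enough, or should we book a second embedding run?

Pseudoreplication does not arise, as each bud comes from its own plant. The numbers do depend on predicting anthers from carpels, and such predictions fail when the outward sign persists across the internal transition. Merely "unfused" would fail, since the inner tapetum appears about two days before fusion and the youngest open buds may lack it. Each organ would then need its own score against pistil length.

Your criterion is narrower, though. In this cultivar and regime, nearly meeting tips come after the inner tapetum appears and before the outer one does, which is the state you want. No allowance for wrongly staged buds is needed. Collect the twelve and book one run.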